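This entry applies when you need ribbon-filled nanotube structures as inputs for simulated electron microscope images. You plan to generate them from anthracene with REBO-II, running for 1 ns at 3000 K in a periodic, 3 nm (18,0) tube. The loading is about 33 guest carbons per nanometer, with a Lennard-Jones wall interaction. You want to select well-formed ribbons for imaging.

Expect incomplete fusion with default settings, because hydrogen stays bound. Large cuts in C–H strength can give clumps or cages instead, so the margin is small.

Edit only the attractive C–H exponent, replacing 1.4344 with 1.54 Å⁻¹. An isolated bond then holds about 3.8 eV. Accept structures with many hexagons and a small mean guest distance from their best-fit plane, as cages can pass the first test alone.

If fragments remain rich in hydrogen, increase the exponent by 0.01. If the product balls up or curls, decrease it by 0.01 and rerun.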